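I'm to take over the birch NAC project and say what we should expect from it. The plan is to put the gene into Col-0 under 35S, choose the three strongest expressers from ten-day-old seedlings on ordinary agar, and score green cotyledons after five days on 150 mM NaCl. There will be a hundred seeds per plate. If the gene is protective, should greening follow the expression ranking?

That prediction treats a reading taken at rest as the dose delivered under challenge. Whenever the challenge can itself change the dose, the two may come apart, and an agent that disappears looks just like one that does nothing.

My dose is the birch transcript, and my challenge is salt, which can affect promoter activity and RNA turnover. If the message holds up, I'd hope for better greening in the stronger lines. If it collapses, all three could green no better than Col-0, and I'd underrate the gene. Such a collapse can happen, probably through a stress-induced host microRNA, though that mechanism is unproven and the evidence covers just one gene. I can't forecast which outcome I'll get.

So I won't promise any order from the ordinary plates. A 35S line can be strong there and lose much of its transcript on salt. I'll sow every candidate and Col-0 on both 0 and 150 mM NaCl, and take three independent pools of each at 72 hours. Salt slows development, so I'll also compare stage-matched seedlings after 24 hours of salt or mock treatment. After normalising to references that stay steady, I'll note the fraction each line retains, and base both my choice and my prediction on the level under salt.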